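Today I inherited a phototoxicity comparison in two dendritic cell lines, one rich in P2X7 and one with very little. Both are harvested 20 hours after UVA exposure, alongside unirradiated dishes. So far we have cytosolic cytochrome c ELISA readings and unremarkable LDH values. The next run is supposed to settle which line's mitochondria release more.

These cells shed microvesicles, so unequal cytochrome c export could shrink or flip the cytosolic difference. I will compare mitochondrial loss instead, calculating L = 100 × (1 − m_irradiated/m_unirradiated) within each line, where m is mitochondrial cytochrome c divided by a stable mitochondrial marker. P2X7-dependent export has only tentative support, from microglia, so I will pellet vesicles from cell-cleared medium at 10,000 × g and measure their cytochrome c, however low the LDH. Unless cytosolic and vesicular gains explain the loss, I will call it net depletion.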